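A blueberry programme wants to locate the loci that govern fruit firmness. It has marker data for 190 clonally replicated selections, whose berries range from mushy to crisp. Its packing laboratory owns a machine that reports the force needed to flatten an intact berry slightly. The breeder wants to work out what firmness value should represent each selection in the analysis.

Start from what resists the plate. A plausible, untested model is reading = a × skin + b × flesh + size effect + turgor effect + error.

An allele changing skin by s and flesh by f shifts the reading by as + bf. When s and f have opposite signs, that shift can vanish. Fluctuating size and turgor also inflate residual variance Ve, lowering H² = Vg/(Vg + Ve/r), where Vg is genotypic variance and r counts replicates. A precise reading can therefore carry little genetic signal.

It follows that the tissues should be assessed separately, even on coarser scales. After taking machine readings, have jointly trained assessors give freshly picked berries two nine-point scores, rubbing for skin strength and squeezing for flesh firmness. Days and people add variation, so fit each score = genotype (fixed) + date (random) + assessor (random) + error, and map the adjusted means.

Support for this comes from limited strawberry evidence, so check it in blueberry. Compare H² and genomic predictive ability over about 100 random 80:20 splits, retaining both scores unless the machine does at least as well.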